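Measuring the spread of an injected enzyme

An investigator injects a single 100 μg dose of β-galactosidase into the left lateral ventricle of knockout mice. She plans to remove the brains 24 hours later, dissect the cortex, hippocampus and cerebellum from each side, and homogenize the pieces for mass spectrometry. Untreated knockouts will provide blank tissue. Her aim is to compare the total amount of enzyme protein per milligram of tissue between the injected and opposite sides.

Collection at 24 hours is appropriate. Waiting 48 hours or longer matters when a single dose must be shown inside neurons by activity staining, since the first day's signal lies mainly around vessels. Here the quantity sought is total enzyme in each piece of tissue, and it counts equally whether it sits beside vessels, between cells or within them. Bulk spread occurs within a day. The investigator should collect as planned, compare matching regions against the blanks and each other, and report the results as regional distribution.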